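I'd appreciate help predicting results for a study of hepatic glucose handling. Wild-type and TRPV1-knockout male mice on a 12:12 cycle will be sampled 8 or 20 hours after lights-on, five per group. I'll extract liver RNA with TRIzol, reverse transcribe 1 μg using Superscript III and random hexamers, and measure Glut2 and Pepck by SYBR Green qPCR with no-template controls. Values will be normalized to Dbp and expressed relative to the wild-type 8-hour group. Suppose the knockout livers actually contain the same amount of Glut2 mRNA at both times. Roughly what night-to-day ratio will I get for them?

Your calculation divides Glut2 by Dbp, so it reports Glut2 faithfully only if Dbp is equally abundant at both times. Dbp, however, is a direct CLOCK/BMAL1 target and one of the most strongly rhythmic transcripts in mouse liver. It peaks around 8 to 10 hours after lights-on and is near its trough at 20 hours, so your samples fall almost at its extremes. The difference is roughly a hundredfold, although the measured amplitude varies with how low the trough reads.

Expressing everything relative to the wild-type 8-hour group won't remove this. That step divides both knockout values by the same constant, leaving their ratio untouched. With Glut2 unchanged, your night-to-day ratio simply equals daytime Dbp divided by night-time Dbp. Losing TRPV1 might alter the rhythm somewhat, but it would have to virtually abolish it to give a ratio near one. That is unlikely in mice with intact core clock genes on a 12:12 cycle.

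You should therefore expect an apparent night-to-day ratio of very roughly 100, plausibly anywhere from several tens to a few hundred, even though the true ratio is 1. Pepck will be inflated by the same factor, and any genotype effect on Dbp will look like a change in both targets. Normalize instead to the geometric mean of two or three references, such as Rplp0, Ppia and Tbp, after checking that their Cq values are stable across times and genotypes at equal RNA input. Keep Dbp as a marker of clock phase.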